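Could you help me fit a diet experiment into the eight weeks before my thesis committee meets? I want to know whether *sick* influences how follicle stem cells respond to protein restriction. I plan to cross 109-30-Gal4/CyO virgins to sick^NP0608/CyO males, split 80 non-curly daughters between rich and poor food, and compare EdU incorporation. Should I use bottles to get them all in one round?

Change the cross first, because bottles will give you essentially only curly flies. Your driver is itself an insertion in *sickie* (*sick*), and it cannot complement the lethal sick^NP0608 allele. Treat it as a mutant *sick* chromosome. The non-curly class, normally a third of the adults, should be close to zero.

1. Obtain a UAS-*sick* RNAi line now, ideally already combined with temperature-sensitive Gal80, and cross it to 109-30-Gal4. Adding Gal80 to your original cross would not repair the disrupted gene.
2. Make controls with the same driver, Gal80 and a control RNAi, so that every group shares the impaired *sick* copy.
3. Pilot these crosses and measure the fraction f of adults with the right genotype. At A adults per vial, 80 females take about 160/(Af) vials.
4. Raise the flies at 18 °C, shift adults to 29 °C, and then assign the diets. Allow about three weeks for development.

The evidence does not rule out rare survivors from your original cross. A spare vial lets you look, but your deadline should not depend on them.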